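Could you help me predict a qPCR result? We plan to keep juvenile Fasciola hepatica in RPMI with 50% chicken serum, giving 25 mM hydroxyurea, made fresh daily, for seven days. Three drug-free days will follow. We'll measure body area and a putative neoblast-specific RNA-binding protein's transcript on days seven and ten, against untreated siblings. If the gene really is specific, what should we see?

Most people would worry about hydroxyurea decaying in the medium, but your daily replacement covers that.

I would look at how much exposure the cells must withstand before your last measurement. Injury builds with concentration and time, and removing a treatment doesn't restore cells that it has killed or disabled. Muscle researchers meet this with barium chloride, which is injected to activate stem cells but kills many of them. Larger volumes delay division, even though the muscle eventually repairs similarly.

Your transcript would come from the very cells that the drug acts on. Predicting a return to normal would overestimate it, and you might discard a good gene when it failed to rise.

Expect it to be reduced on day seven and still reduced on day ten. This regimen isn't a dependable reversible arrest: three days after washout, growth has resumed, but EdU-positive nuclei remain at very roughly a seventh of the untreated number. Cell death is a possible explanation, and the transcript prediction is inferred from those counts.

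Measure nanos and argonaute on both days, divide each by its age-matched control, and give separate worms a final 24-hour EdU pulse. Advance your gene if it follows the markers, and require rebound only at a dose shown to let labelling return.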